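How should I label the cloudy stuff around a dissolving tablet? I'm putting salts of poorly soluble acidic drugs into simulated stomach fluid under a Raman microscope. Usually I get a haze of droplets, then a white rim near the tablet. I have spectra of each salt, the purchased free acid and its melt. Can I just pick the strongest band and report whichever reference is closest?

No, because the right answer may be missing from your references. Droplets can turn into a polymorph you have never measured, with its strongest band at the melt position. They may stay spherical too, so you need a separate measurement that responds to crystalline order.

Start by treating the tablet face, haze and rim as different samples. Measure each wet, without delay, and repeatedly, since crystals can appear within tens of minutes, either in the droplets or outside them. Log pH as well. The salt consumes acid, which can make the precipitate dissolve again.

Then compare the full spectrum with all three references, including the C–H stretches at 2850–3100 cm⁻¹. An amorphous phase should reproduce the melt's broad features everywhere, while shoulders or shifts hint at another form. For the crystal reference, average roughly five orientations, as orientation alters peak heights but leaves positions alone.

Now do the decisive check, however good the match looks. Image each location and time point by second harmonic generation (SHG). Noncentrosymmetric crystals, including those of pure enantiomers, produce it, while amorphous bulk does not. Make sure the emission is a narrow line at half the laser wavelength, to exclude fluorescence. Overlay a Raman map, ideally a fast stimulated Raman one, because undissolved salt can light up too.

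If the field is dark, rotate the polarization to catch badly oriented crystals. Centrosymmetric crystals, common among racemates, stay dark regardless. For those, or if you lack SHG, use polarized microscopy or diffraction.

Finally, confirm any suspected polymorph by powder X-ray diffraction, bearing in mind that drying may transform it. Run repeats, which can give different forms or mixtures.

Use the label "amorphous" only with a full spectral match and no order detected by a suitable test. The evidence for this trap comes from a single drug, so its frequency is unknown.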